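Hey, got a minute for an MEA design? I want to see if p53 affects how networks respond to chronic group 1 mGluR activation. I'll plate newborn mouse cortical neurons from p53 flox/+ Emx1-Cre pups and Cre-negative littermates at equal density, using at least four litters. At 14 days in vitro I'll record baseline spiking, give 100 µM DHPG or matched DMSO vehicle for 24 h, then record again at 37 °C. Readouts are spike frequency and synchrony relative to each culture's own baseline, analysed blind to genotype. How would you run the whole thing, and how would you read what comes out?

With flox/+ and Emx1-Cre, you're removing one p53 allele from excitatory neurons and Emx1-lineage glia, leaving interneurons intact. Is one allele enough? p53 is dosage-sensitive, so it's a reasonable test. A positive result would implicate p53 dosage, while a null wouldn't exclude a role for p53.

I'd culture pups individually, genotype them, confirm reduced p53 in sister cultures, and split each pup's cells between DHPG and vehicle. Balance groups across plates and feed on a fixed schedule, avoiding the day of recording. At day 14, let plates settle for about 10 minutes, record for 15–30 minutes, dose, and repeat identically 24 hours later. Set spike thresholds and active-electrode criteria beforehand, and retain electrodes that go quiet after treatment. Use a synchrony measure relatively insensitive to firing rate, such as the spike time tiling coefficient.

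Analyse log post/baseline firing and the change in synchrony with a mixed model containing genotype, treatment and their interaction, with pup nested within litter. Vehicle cultures account for a day's maturation and handling. Compare raw baselines too.

The interaction answers your question. If DHPG shifts controls relative to vehicle and that shift is smaller or larger in heterozygotes, reduced p53 blunts or enhances the response. Similar shifts with tight confidence intervals mean one allele suffices. Read frequency and synchrony separately, since p53 could affect one without the other.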